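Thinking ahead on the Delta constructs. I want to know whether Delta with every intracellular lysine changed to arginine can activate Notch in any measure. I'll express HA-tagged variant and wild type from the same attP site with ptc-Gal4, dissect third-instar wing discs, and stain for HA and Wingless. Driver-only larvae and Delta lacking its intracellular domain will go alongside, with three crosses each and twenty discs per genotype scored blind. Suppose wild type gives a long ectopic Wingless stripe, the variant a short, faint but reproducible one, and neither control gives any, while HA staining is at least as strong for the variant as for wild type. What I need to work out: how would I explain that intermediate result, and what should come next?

Your Wingless stain reports cells in which Notch activity has crossed a threshold, provided you score away from the normal margin and hinge expression. An inactive ligand should give no ectopic stripe, and might interrupt the normal margin through cis-inhibition. Your two controls give no stripe, so the variant is doing something they cannot. Its strong HA staining argues against poor expression, although it does not measure surface delivery.

Overexpression could magnify an activity too weak to matter at natural levels. That limits what you can say about normal development, but you asked whether the variant can activate Notch at all, and activity at high dose answers that.

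The discs also contain endogenous Delta and Serrate, so the variant might act indirectly, by occupying Notch in its own cells and freeing those ligands to signal. However, tailless Delta can also bind Notch in cis and gives no stripe. Provided it is comparably expressed, that makes the indirect explanation less likely.

I would read the result as showing that the intracellular lysines are needed for full signalling, but not for all of it. Losing them should impair Mib1-driven ubiquitination and the Epsin-dependent uptake that pulls on Notch, while a weaker route using other features of the tail remains. Wingless then appears only where expression and responsiveness are highest, giving a short, faint stripe. Surface accumulation may also strengthen cis-inhibition, so stripe length is not a linear measure of activity.

Next, I would express the variant in clones lacking both Delta and Serrate and look for a Notch reporter response in adjacent cells. Then test it in mib1 mutant discs to see whether the residual signal needs that ligase, and compare surface staining and antibody uptake. Finally, a knock-in would tell you whether the activity is sufficient at native levels.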